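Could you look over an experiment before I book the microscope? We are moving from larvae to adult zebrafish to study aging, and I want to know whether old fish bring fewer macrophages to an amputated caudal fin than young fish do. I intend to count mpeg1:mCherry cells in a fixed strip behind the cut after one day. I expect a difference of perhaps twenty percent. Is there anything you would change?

I would add mpx:GFP to mark neutrophils. In larval tail wounds, the gl23 mpeg1:mCherry line labels some neutrophils, and about one in seven labeled cells carries both reporters at six hours. Red counts there overstate macrophages. That figure may not transfer to adult fins, but an error of similar size could create or conceal your twenty percent, so it deserves a check.

First, collect two-color stacks from double-transgenic fish of both ages, keeping your fixed strip. Use fish with one transgene to establish thresholds and assess bleed-through.

Next, sort cells in single planes into red-only (R), green-only (G) and uniformly dual-colored (D). Split overlapping cells, and leave red cells with nothing more than green inclusions in R. Calculate D/(R + G + D) for each age, along with D/R, the potential overcount.

Finally, film any D cells. Call them neutrophils once you see that they are quicker, rounder and straighter in their paths than R cells.

Book both channels, and base the age comparison on R, with D reported beside it.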